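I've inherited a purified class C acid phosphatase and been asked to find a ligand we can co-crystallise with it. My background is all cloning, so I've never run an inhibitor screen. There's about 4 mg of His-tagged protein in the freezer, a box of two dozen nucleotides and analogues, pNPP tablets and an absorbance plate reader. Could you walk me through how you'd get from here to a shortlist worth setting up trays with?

I'd screen the box for compounds that slow pNPP hydrolysis, then check which of those survive the enzyme. Class C phosphatases hydrolyse many nucleoside monophosphates, so a hit may simply be a competing substrate that would be destroyed in your drops. Reserve about 0.3 mg for assays and the rest for trays.

First get the assay working. Try 100 µL reactions in 50 mM MES or acetate at pH 5.5 to 6, with 1 mM magnesium chloride and 2 mM pNPP. Avoid phosphate, which competes, and EDTA, which strips the essential metal, and check that your tablets don't contain alkaline buffer. After 15 minutes, add 100 µL of 0.5 M NaOH to stop the reaction and develop the yellow colour, then read at 405 nm. Dilute the enzyme until you get an absorbance of about 0.5 to 1 that is still rising linearly with time. Then vary pNPP from about 0.1 to 20 mM to find Km, the concentration giving half the maximal rate.

Repeat this setup in Tris at pH 8, using more enzyme if it's slow. A nucleotide can look inactive or even stimulate at the acidic optimum yet inhibit at pH 8. How often this happens is uncertain, so test both before rejecting anything.

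Screen at each pH with its own controls, pNPP near its Km there, and each compound at 0.1 and 1 mM in duplicate, checking that the stocks don't shift the pH. Include no-compound controls, no-enzyme blanks and tungstate or vanadate as a positive control. Start and stop wells in the same order at the same pace. Take anything giving over about 30% inhibition at either pH into an eight-point, threefold dilution series at that pH and rank by IC50. If something stimulates, titrate it at both pH values and check tag-free protein, since tags can alter assembly and ligand response.

Next, incubate the best five or six with enzyme overnight, without pNPP, and look for released phosphate with a malachite green kit, against compound-only blanks. Pick two or three that are potent, soluble and intact; non-hydrolysable analogues are the likeliest winners. Set trays at around 10 mg/mL with magnesium and 2 to 5 mM ligand, favouring the pH where it inhibited, using small drops and including a ligand-free control.

If everything gets hydrolysed, try tungstate, or a nucleoside plus vanadate. Better still, use your cloning to change the nucleophilic aspartate to asparagine, an established way to trap intact substrates in this family.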